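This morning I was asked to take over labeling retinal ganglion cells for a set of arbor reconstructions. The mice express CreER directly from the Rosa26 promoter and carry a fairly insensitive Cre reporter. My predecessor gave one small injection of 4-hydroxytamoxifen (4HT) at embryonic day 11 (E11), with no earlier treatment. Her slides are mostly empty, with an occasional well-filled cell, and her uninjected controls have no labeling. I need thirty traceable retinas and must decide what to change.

My first thought is to give more 4HT. Before ordering animals, I should ask whether CreER will be there to respond. When its expression depends on rtTA and a Tet-responsive promoter, leaving that promoter idle in the early embryo can cost it its inducibility, probably through silencing. Such mice may need doxycycline from E2–E4, and extra 4HT will not make up for a late start.

Our CreER comes directly from the Rosa26 promoter. There is no Tet control, so that window does not apply and doxycycline would induce nothing. A small dose combined with an insensitive reporter readily explains these slides. I will do an ordinary titration.

First, I will set up timed matings, record the plugs and confirm both alleles by genotyping. I will retain E11 as the injection day so that her slides remain a useful baseline.

Second, I will give each dam one intraperitoneal injection, using either the old dose or one of a few higher doses within our approved range. I will monitor the pregnancies, since 4HT can interfere with them.

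Third, I will keep vehicle-only litters. Constitutive CreER can label cells without any drug, especially with sensitive reporters, although the clean controls suggest little trouble with ours. A known positive specimen will go through each staining run.

Fourth, I will score each retina as blank, sparse (1–50 cells) or denser, and check whether neighboring arbors overlap. The dose with the most traceable retinas will become our standard.

Fifth, I will divide thirty by the usable fraction at that dose. If it is 0.6, I will collect at least fifty retinas from several litters.

Finally, if labeling stays poor, I will check the 4HT preparation and the injections. Should we ever switch reporters, I will repeat the titration, because the same dose could give a very different density.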